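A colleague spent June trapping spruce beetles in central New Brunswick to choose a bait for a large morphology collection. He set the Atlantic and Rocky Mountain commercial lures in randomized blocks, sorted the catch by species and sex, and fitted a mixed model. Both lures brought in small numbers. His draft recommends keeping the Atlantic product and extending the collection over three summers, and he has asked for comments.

The layout is sound, but both candidates contain frontalin, and neither matches eastern pheromone production. A regional label does not guarantee a fit. Before committing three summers, he should add a blend based on local emissions: MCOL, seudenol and spruce terpenes, without frontalin. It should catch several times what the Atlantic lure does, although support comes from few places and needs confirming in his blocks. He should also run that blend with frontalin, holding terpenes constant, to learn whether the benefit comes from the omission or from combining MCOL with seudenol.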